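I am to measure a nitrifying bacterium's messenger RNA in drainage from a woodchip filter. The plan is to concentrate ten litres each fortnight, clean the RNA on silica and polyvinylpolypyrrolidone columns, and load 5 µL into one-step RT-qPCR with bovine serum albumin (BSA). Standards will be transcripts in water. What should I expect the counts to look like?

My curve will describe a much purer liquid than my samples. Wherever that is so, stray constituents can slow the assay, and the slowness gets read as scarcity. I remember that glutathione in solvent-extracted blood comes out low against plain standards, probably because a little solvent stays dissolved and inhibits the measuring enzyme.

Rotting wood releases humic substances, and I will be concentrating them. I suspect low counts and some false zeros, which I could mistake for inactive bacteria.

I shouldn't rely on BSA. With viral RNA from water concentrates, it can leave inhibition nearly unchanged even after both columns, whereas T4 gene 32 protein can recover five cycles or more. That isn't found everywhere, and my target is different. I'll try 25 ng/µL with 400 ng/µL BSA, standards included, against BSA alone, spiking transcript into extracts and water and allowing for native RNA. If it helps, the gap should shrink. Anything still over two cycles behind, I'll dilute or repurify.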